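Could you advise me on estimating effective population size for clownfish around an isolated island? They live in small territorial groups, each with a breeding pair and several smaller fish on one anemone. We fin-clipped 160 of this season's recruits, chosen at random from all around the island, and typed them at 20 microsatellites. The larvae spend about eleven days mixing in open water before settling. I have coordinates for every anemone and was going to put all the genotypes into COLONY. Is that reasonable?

Yes, go ahead with all 160. Extra care is needed when dense sampling catches offspring still living with their parents, as in wolf packs. There you remove close kin within about one territory and check against demography, because removing them over greater distances can pull the estimate well down.

Your groups resemble such families, but the larvae mix in open water before settling. The small fish on an anemone are generally not the resident pair's young, and your recruits had already dispersed when you drew them at random. Any siblings among them tell you how reproduction was shared among parents, so you have no reason to remove them or to choose an exclusion distance.

First check for duplicate fish and unreliable loci. Enter the recruits as offspring, supply genotyping error rates, and choose a mating system that allows for any partner replacement during the season. Run the full-likelihood method with several random seeds to confirm convergence. Report the estimate and its confidence interval as the effective number of breeders behind this season's recruits, since you sampled one cohort of a long-lived fish.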